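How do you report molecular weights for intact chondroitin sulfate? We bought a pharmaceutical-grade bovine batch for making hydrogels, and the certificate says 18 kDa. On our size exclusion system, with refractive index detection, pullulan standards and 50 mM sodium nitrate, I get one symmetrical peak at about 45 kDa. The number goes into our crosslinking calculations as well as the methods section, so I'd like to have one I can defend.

I'd report 45 kDa only as an apparent, pullulan-equivalent mass. Your batch is probably fine: 18 kDa is typical of bovine chondroitin sulfate, and pullulan calibration commonly overestimates it severalfold because charged, extended chains elute earlier than neutral ones of equal mass.

For a defensible value, get one SEC-MALS measurement. Use 0.1 to 0.2 M sodium nitrate, about 2 to 5 mg/mL of filtered sample, and a measured or cited dn/dc, usually around 0.14 to 0.15 mL/g. Report Mw, Mn and dispersity with the column, eluent and dn/dc. Otherwise, calibrate with characterised chondroitin sulfate standards. Extra salt alone will narrow the gap without closing it.

If neither is available, ask the supplier which method and average they used, and write "nominal molecular weight 18 kDa (supplier); apparent peak molecular weight 45 kDa (SEC, pullulan standards, 50 mM sodium nitrate)."

Your crosslinking stoichiometry shouldn't need either number. Calculate it per disaccharide, each carrying one carboxyl group, using about 503 g/mol for the monosulfated sodium salt, or roughly 2.0 mmol per dry gram. Correct for the certificate's loss on drying, since the powder can hold around 10% water. If you need crosslinks per chain, use Mn.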